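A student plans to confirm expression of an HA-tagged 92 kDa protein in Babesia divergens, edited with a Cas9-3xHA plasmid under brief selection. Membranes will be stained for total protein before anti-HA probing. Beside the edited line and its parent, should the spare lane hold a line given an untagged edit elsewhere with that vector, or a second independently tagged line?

Unequal loading is the usual worry, but the protein stain covers it. The weaker point is that recognition rests on size, so different molecules migrating alike will be taken for the intended one. Drug crystals can similarly be mistaken for amorphous material when they share one Raman band with the melt.

Here both tagged lines might contain Cas9 products and agree on a false positive. In Plasmodium falciparum, HA-tagged Cas9 from pDC2-type plasmids can persist, giving a 168 kDa band and a presumed 95 kDa fragment, both missing from the parent. In Babesia, this remains a possibility to test.

Choose the line edited elsewhere, match stages, and verify that it shows full-length Cas9. After a long run, accept only a band unique to the tagged line, settling any overlap with a target-specific antibody.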